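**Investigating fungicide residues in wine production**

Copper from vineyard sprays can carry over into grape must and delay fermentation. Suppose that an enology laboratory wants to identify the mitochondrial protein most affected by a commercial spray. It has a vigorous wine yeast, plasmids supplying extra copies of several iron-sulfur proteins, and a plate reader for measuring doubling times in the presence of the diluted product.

The customary choice is to screen in the production strain, but its robust mitochondria may conceal any benefit from extra protein. A mild defect can expose that benefit. First compare ferredoxin with empty vector in both the wine yeast and Hap1-defective BY4741, at doses that slow each similarly, and screen in whichever shows protection. This pilot matters because the evidence covers only ferredoxin and copper. Avoid antioxidant mutants, in which extra ferredoxin can be useless or harmful. To establish relevance in the wine yeast, test whether partial loss of function increases its sensitivity.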